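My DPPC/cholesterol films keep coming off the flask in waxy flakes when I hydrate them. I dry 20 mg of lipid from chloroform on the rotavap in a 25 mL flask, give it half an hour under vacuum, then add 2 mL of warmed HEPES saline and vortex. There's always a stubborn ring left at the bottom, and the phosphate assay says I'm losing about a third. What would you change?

I'd first hydrate at 55 to 60 °C and keep the whole flask there. DPPC melts at 41 °C, and 2 mL of warm buffer cools quickly on cold glass. In priority order, I would make these changes:

1. Prewarm both flask and buffer, then rotate in the bath, without vacuum, for 45 to 60 minutes. Vortex briefly every ten minutes with a few glass beads. Brief, warm bath sonication should lift the remainder.

2. Spread the film more thinly in a 100 mL flask, since a thick ring hydrates poorly. Rotate quickly at about 40 °C and lower the pressure gradually. Use 4 mL of buffer if you can accept the dilution.

3. Dry under high vacuum for at least two hours, preferably overnight, because thick films retain chloroform.

4. If cholesterol is near or above 50 mol%, try 30 to 40%, as it can separate during drying.

For a quick test, heat the leftover ring in fresh buffer at 60 °C for half an hour. If it disperses, temperature was probably the main problem. Otherwise, work on the film. Assaying that rinse also shows how much missing phospholipid you've recovered.

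If flakes persist, freeze-dry the lipids from tert-butanol, which gives a porous cake that hydrates much more readily.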